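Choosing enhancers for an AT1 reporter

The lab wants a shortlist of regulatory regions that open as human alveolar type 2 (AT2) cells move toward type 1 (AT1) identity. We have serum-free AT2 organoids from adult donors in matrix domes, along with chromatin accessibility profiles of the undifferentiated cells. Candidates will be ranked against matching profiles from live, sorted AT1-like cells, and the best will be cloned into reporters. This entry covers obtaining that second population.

The shortlist depends on healthy input, because damaged cells add background and injury signals to accessibility profiles.

1. After roughly ten days of growth, supplement complete expansion medium with a LATS inhibitor, initially 10 µM TRULI. Keep CHIR99021, growth factors and routine inhibitors. AGER induction does not need their removal, and the customary withdrawal plus LATS inhibition can leave shrunken, vacuolated organoids that resist intact dissociation.
2. Treat for a week, feeding every two to three days.
3. Digest in TrypLE at 37°C, pipetting and looking every four minutes until singles predominate. These denser organoids may need thirty minutes.
4. Dilute in 10 mL of cold wash medium and pellet at 400 × g for five minutes.
5. Sort live AGER-positive singlets, since AT2 cells persist. Validate the gate against intact organoids stained for AGER and SFTPC, as digestion can remove epitopes or fragile cells.
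6. Label the candidates as transitional enhancers, because most recovered AT1-like cells are immature.

The viability benefit is unquantified, so first count live AGER-positive singlets from spare domes.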